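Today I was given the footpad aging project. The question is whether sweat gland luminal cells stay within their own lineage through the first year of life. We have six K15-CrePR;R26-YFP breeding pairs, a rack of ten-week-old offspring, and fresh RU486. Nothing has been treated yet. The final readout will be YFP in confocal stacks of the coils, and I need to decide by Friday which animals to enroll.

I should enroll the next litters, give RU486 daily at postnatal days 5–9, and wait until they turn one. The ten-week-olds would save time, but K15 expression apparently widens with maturity. Treating them would mark myoepithelial cells that linger for months and mimic a lineage switch, and a shorter pulse is unlikely to help.

After piloting the pup dose, I will stain day 22 paws for K18 and p63. For each animal, I need YFP-positive myoepithelial cells divided by all YFP-positive coil cells to be about zero, with luminal signal clearly above vehicle. Failing that, I will try less drug at the same age or validate another driver.

Their littermates get no further doses. At one year I will score coil, duct and epidermis separately against the baseline and against separately housed vehicle mice of equal age. Only myoepithelial labeling beyond contamination and leak would suggest switching.

Since other groups' results are inconsistent, I will also induce a few ten-week-olds to see whether age really changes the pattern with YFP.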